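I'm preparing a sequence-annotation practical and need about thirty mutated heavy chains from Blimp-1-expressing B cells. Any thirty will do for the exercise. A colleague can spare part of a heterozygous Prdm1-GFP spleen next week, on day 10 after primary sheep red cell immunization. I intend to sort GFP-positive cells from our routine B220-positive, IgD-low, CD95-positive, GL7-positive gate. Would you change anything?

Your gate suits the job. Requiring GL7 becomes a problem when you need the full range of mutated reporter-positive cells, because some bright ones have little or none of it. You only need thirty examples, and GL7-positive cells, whether dim or bright, already carry germinal center mutation loads.

Set the GFP threshold on wild-type germinal center cells and sort singles into 10 μl of capture buffer, with spare wells for failed reactions. Keep the routine gate, and choose thirty good-quality, in-frame, mutated sequences for your class.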